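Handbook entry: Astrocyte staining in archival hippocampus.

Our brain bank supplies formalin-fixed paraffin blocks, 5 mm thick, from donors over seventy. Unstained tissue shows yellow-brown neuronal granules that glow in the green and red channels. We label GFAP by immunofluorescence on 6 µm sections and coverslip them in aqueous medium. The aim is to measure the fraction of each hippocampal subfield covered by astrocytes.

These images arise because aging neurons accumulate lipofuscin, whose broad fluorescence overlaps the antibody signal. Copper sulfate dims it. When whole blocks are labeled and solvent-cleared, copper must precede the antibodies, since later treatment suppresses the labeling as well. Here we stain 6 µm sections, so the usual treatment after staining is appropriate.

1. Dewax, rehydrate, and retrieve antigens as usual to expose the epitopes.
2. Block, apply primary and secondary antibodies, and wash to remove unbound antibody.
3. Apply copper sulfate in 50 mM ammonium acetate, pH 5, at your established concentration and time for slides. Expect pigment to fade with only modest loss of labeling.
4. Rinse to remove excess copper, then coverslip.
5. Include an adjacent untreated section and no-primary controls, because labs report mixed results with quenching.
6. Image all slides at one exposure, recording background and background-subtracted GFAP intensity separately, since a ratio can hide signal loss. Measure coverage once you have confirmed that fine processes remain visible.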